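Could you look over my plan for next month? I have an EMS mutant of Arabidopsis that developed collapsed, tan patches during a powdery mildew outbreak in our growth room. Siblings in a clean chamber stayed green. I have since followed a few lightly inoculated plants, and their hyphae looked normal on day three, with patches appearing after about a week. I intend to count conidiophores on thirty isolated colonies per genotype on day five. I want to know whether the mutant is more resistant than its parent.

Counting isolated colonies on day five is standard, but it would end your experiment before your mutant's tissue starts dying. Mildew feeds on living cells, so both genotypes could look alike at that point. The light dose needed to keep colonies apart may itself be delaying and weakening the response.

Make your main test **about 100 conidia/mm², scored on day seven as conidiophores per mm² of leaf**.

Grow mutant and parent to about three weeks old and divide each among three groups. Give the first the heavy dose and the second about 1 conidium/mm², and leave the third uninoculated. Inoculate the genotypes side by side, and count spores on agar-coated coverslips set among them to see what actually landed.

During the week, use the sparse group for hyphal lengths up to day four and your planned colony counts on day five. That covers early resistance. Photograph all groups, measure how much leaf is green, yellow or brown, and check that the uninoculated plants remain clear.

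On day seven, take a leaf from each of ten or more heavily inoculated plants per genotype and stain with trypan blue. This date assumes lesions begin near day four, so try a few plants beforehand and allow about three days from onset. Colonies will have merged. Pick five fields of about 0.16 mm² at random on each leaf, even if they land on dead or bare tissue, and divide the summed mature conidiophores by 0.8 mm². Each plant is one replicate. Then repeat with a fresh inoculation.

A deficit confined to the late counts points to late-acting resistance, without proving that the patches cause it. Equal counts are convincing only if patches formed well before sampling. My numbers are starting values with a narrow basis. To learn whether density itself matters, compare the genotypes per area at 1, 20 and 100 conidia/mm² on both scoring days.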